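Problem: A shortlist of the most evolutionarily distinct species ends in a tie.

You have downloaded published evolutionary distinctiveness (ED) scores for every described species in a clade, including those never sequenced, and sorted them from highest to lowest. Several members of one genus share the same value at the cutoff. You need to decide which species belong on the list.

Check where the scores came from before breaking the tie. Sister species tie legitimately, but species absent from the phylogeny have imputed scores, which cannot be assumed equivalent to tree-derived ones.

Label every score by method. Genus or family means tend to run about 40% high, while sharing relatives' ED runs roughly a third to a half low. A hybrid can be accurate on average yet inflate a particular clade. Tree-derived scores can hold up despite incomplete sampling.

To rebuild the list:

1. Take the best-sampled dated phylogeny of the whole clade and fix its topology.
2. Constrain missing species to their genus or family and sample complete trees, for example with PASTIS and MrBayes.
3. Calculate ED = Σ(L/n) from root to tip, where L is branch length and n is the number of descendant species.
4. Rank by median ED, recording how often each species qualifies.

Evidence on these biases is mixed, so check median log(old/new) for each method in your clade. If you cannot recalculate, rank only tree-derived scores, and leave imputed species unresolved unless independent evidence, such as divergence dates, settles their place.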